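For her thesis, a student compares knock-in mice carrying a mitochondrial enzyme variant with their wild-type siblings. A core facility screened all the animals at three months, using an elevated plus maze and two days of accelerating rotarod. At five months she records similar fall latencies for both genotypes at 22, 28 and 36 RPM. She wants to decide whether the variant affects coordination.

**Why might she miss a real deficit?**

The screen provided practice. Even with equal exposure, mutants may benefit more and catch up across all three speeds.

**Which experiment would help most?**

She should repeat her test in rod-naive siblings at five months. Lacking those, she should compare an unfamiliar, rapidly reversing rod with the familiar protocol at one age. A deficit appearing only without task experience suggests compensation.

**What can she claim today?**

She can report no detectable difference after prior rotarod training, with compensation unresolved. Evidence for masking is sparse, so she cannot assume hidden impairment either.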